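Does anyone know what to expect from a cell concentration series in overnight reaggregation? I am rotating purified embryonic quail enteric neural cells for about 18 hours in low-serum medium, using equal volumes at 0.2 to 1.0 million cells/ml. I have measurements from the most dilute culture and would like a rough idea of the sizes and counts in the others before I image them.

Expect similar diameters up to about 0.5 million cells/ml, then smaller aggregates in disproportionately large numbers. Reasoning from collision rates or from a fixed growth limit overestimates their size at the top end. As the cells scarcely multiply, smaller aggregates mean more aggregates. Multiply your baseline count by the fold increase in density, then divide by the fold change in mean cubed diameter, assuming similar packing and incorporation. Set magnification using your most concentrated culture. Only one laboratory's evidence supports this trend, so confirm it at your two extremes first.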